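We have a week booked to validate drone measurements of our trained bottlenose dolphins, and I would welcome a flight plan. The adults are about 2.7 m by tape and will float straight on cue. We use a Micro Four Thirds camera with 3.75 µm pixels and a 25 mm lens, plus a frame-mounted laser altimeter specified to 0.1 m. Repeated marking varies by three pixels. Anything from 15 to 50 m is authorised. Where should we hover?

Most people would begin at 15 m to get the most detail. Begin at 45 m instead. Any proportional error in height carries straight into length, and aircraft tilt and unreliable returns from water can make that error three or four times the specification. For straight animals photographed low, it outweighs both marking and posture.

Expect lengths two to three times as precise, with a similar average. Evidence for that gain is narrow, so use your week to check it.

First, calibrate the lens and make repeated, separate hovers at 15, 30, 45 and 50 m. Correct the laser log for tilt and smooth its spikes.

Next, find the mean and standard deviation (CV) of relative error against the tape at each height H. Fit CV² = (s/H)² + (kpH/(fL))² + c² for height error s and constant variation c. Use marking error k = 3, with pixel pitch p, focal length f and body length L in metres.

Finally, fly near √(Lfs/(kp)), which is 46 m if s is 0.35 m, keeping within your authorisation. Reserve the last day to recheck bias, spread and fluke-notch visibility.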